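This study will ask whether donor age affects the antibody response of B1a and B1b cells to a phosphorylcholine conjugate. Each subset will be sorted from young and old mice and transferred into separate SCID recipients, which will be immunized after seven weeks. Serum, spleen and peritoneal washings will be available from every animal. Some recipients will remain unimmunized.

The primary analysis will relate antibody to the cells recovered. B1a grafts can become mixed with B1b cells, so an apparent effect of age on B1a function could reflect differing B1b content. Neither group means nor titers per total B cell would reveal this.

1. We will identify CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, then divide them at a CD5 boundary set with control staining and intact wild-type cells.
2. For every recipient, each subset's number will equal live lavage cells multiplied by its fraction of live cells.
3. Because evidence for graft drift is sparse and differs between laboratories, we will inspect these numbers by group before interpreting titers.
4. Specific IgM will be plotted against B1a, B1b and total B1 numbers, with Spearman correlations and trends examined within each age and transfer group. Total IgM will confirm reconstitution.
5. Splenic antibody-secreting cell counts and unimmunized recipients will help assess migration and activation-related CD5 loss.

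Group contrasts will be attributed to the injected subset only where its phenotype persisted. Endpoint staining will not be treated as evidence of ancestry.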